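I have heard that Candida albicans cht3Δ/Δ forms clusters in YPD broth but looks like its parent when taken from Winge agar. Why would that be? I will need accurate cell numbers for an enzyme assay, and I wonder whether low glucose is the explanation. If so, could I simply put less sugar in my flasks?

Most people would try cutting the glucose first, but the difference cannot be credited to sugar. Winge plates also have less yeast extract, no peptone and a solid surface.

The broth half is clear: without the chitinase Cht3, mothers and daughters stay attached, and each cluster counts once. Growth on Winge agar probably keeps the defect from appearing, although clusters might instead form there and come apart during harvesting.

Start by comparing cell bodies per particle in a few hundred particles of mutant and parent. If the mutant clusters, try the entire preparation before varying it. Grow both strains on 0.3% yeast extract, 0.2% glucose and 2% agar (w/v) at 30°C for 24 hours, restreak onto fresh plates for 14 hours, then collect, wash and resuspend in PBS. Avoid any broth subculture, including liquid Winge, which is used to induce filaments.

Score these blind against identically washed 30°C YPD cultures, in which the mutant should cluster. If the plate-grown strains match, use them for your assay. If clusters remain, multiply each particle count by that strain's mean cells per particle before calculating activity per cell.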